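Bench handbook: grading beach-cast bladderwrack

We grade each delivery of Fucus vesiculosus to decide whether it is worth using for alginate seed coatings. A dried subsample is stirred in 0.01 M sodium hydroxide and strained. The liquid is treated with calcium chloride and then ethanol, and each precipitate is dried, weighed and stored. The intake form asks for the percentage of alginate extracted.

These weights arise from unselective precipitation. Weak alkali releases fucoidan but little alginate, so the calcium pellet may weigh several times as much as its alginate.

1. Wash, dry and reweigh both precipitates, since alginate can reach either.
2. Hydrolyse portions beside a known alginate to estimate recovery.
3. Measure mannuronic acid, guluronic acid and fucose chromatographically to identify each solid.
4. Count only alginate: yield (%) = 100 × precipitate mass × 0.907 × summed, recovery-corrected uronic acid fractions ÷ dry wrack mass.

The error's size is poorly established, so assay every delivery.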